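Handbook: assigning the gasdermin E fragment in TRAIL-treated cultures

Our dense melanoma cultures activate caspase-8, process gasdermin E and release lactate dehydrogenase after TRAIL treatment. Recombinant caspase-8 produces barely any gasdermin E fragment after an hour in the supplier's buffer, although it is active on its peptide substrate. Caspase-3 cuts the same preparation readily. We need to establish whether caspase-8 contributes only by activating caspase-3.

1. Test pH first. Stressed cells can acidify, and caspase-8 cleaves gasdermin E much better at pH 6.5 than near 7.4. Peptide activity cannot reveal this.
2. Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Set portions to pH 7.4, 7.0 and 6.5 at 37 °C, because temperature shifts pH.
3. Incubate 2 µM gasdermin E in each, with and without 100 nM caspase-8, so background breakdown is visible. Compare samples from 0, 30 and 120 minutes.
4. At pH 6.5, include a caspase inhibitor and, separately, the D270A mutant. Losing the fragment in both confirms caspase cleavage at Asp270.
5. Measure intracellular pH after TRAIL and match the buffer to it, because caspase-3 remains the established route in neutral cells.
6. Knock down each caspase separately, since both cut Asp270 and yield identical fragments. Caspase-8 appears to bypass caspase-3 in acidified cells, but the evidence is thin, so let these knockdowns decide for our cultures.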